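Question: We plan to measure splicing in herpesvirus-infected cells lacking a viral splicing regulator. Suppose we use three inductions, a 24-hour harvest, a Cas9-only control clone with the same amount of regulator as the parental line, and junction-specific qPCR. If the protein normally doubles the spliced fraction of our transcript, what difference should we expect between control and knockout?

Best answer: Your baseline has been through selection, so it is fair to ask whether it still represents normal cells. When preparing a control moves it towards the treated state, the measured gap shrinks. Cas9-only clones can do this by making far less of the target than their parents, while still giving a band and supporting the protein's essential function. Less sensitive splicing events might then look unregulated.

That bias requires a shortfall of protein in the control, and yours has the parental amount. Your comparison therefore spans the whole distance from the normal dose to none.

On your supposition, expect the control's spliced fraction to be about twice the knockout's. Calculate spliced/(spliced + unspliced) for each induction, and compare the two clones as planned.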